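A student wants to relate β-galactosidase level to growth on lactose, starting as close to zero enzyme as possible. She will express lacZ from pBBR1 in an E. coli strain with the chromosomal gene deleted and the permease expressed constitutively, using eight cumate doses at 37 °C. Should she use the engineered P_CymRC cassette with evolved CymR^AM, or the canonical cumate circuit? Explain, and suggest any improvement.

Model answer: Native enzyme cannot blur the result, because chromosomal lacZ is gone.

The choice turns on using a part with heightened sensitivity for a job that demands a low baseline. A repressor that lets go at less inducer may also hold less well without any. In CymR^AM, the substitutions S110G and A171V do increase uninduced expression, and they compress the graded range. Her cells would start with more enzyme than intended, so she could miss the region where enzyme limits growth.

Of the two, she should take the canonical circuit. Better still, she should keep the engineered cassette, with P_CymRC and its codon-optimized repressor gene, and restore both Ser110 and Ala171. On pBBR1 this leaks less than either parent. She should titrate from a few micromolar to about 200 µM, include solvent alone, and compare uninduced activity with a lacZ-free control, since even this circuit can make a little enzyme.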